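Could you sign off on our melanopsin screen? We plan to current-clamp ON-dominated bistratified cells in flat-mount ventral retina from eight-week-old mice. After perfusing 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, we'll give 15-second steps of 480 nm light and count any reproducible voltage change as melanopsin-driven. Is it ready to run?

You're identifying a signal by elimination, so much depends on how thoroughly the alternatives are eliminated. Suppressed processes often retain some activity, and a test that accepts any response will find it. Bacteria, for instance, can grow on a nearly dead biotin-making enzyme if they overproduce it, because they need only traces of the vitamin. A trace of cone transmission could pass your test just as easily and inflate your melanopsin count.

Your cocktail can leave OFF input partly active, probably at GluK1 kainate receptors, so that cells hyperpolarize for the whole step and may burst when it ends. Reports are mixed, and population spiking may not reveal it, so check in your own cells.

Record in control medium, then L-AP4, then all three drugs, and finally with 1 μM ACET added to block GluK1. At each stage, span roughly 11 to 13.5 log photons/cm²/s. Count only depolarizations that build slowly, grow with intensity and survive ACET.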